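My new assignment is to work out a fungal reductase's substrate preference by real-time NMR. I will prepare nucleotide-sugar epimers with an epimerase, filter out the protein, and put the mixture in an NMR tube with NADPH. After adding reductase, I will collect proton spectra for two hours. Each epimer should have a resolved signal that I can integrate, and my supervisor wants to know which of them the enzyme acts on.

I should assign substrates from the product signals that grow. NMR will faithfully show an epimer declining, but that can happen while the reductase consumes a different one, even after filtration. The effect is known for one Campylobacter jejuni epimerase and one filtration protocol, and changing detectors offers no protection, so I will check for it here. Epimerase slipping through is the probable but untested explanation. I cannot exclude spontaneous isomerisation or activity in my reductase stock.

I need a spectrum within five minutes, so I will set up the instrument beforehand. Several decays with just one growing product would make me suspect interconversion. A matching tube without reductase will let me compare products, NADPH turnover and free nucleotide, in case signals overlap or sugars degrade.

Another tube gets starting isomer that has never seen epimerase. Products exclusive to the full mixture would implicate the other epimers without singling one out. If possible, I will also make a simpler mixture by brief treatment with a more selective epimerase, and work out product configurations. My supervisor will get a list containing only the isomers I can trace to products.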